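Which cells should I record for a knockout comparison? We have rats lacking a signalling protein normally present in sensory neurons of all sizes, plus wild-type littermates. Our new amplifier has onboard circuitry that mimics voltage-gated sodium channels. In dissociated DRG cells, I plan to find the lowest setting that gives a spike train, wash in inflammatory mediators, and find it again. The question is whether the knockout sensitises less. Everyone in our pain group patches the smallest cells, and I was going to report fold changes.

Record medium–large neurons, above roughly 30 µm in rat, and compare absolute changes between genotypes. Detecting a missing response requires a sizeable wild-type response, whatever hardware generates the conductance. Mediators drive both size classes towards a similar low threshold. Larger cells lose around half to two thirds of their starting value, while small cells are nearly there already. Both genotypes could look flat in small cells even if your protein is essential.

Start with a wild-type pilot to establish the shift and its spread, including recordings without mediators to reveal drift. The size pattern has a narrow evidence base, cutoffs vary with species, and your amplifier's channel model may give different values. A NaV1.3-like model is a sensible starting point.

Include cells that fire transiently and can be converted to repetitive firing. Some large ones will destabilise the clamp first, so allow spares. Use identical temperature and kinetics throughout, and return each cell to −65 mV before testing.

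Apply two-second steps to determine rheobase within 50 pA. Turn the conductance up, redetermining rheobase along the way, until that just-sufficient stimulus produces more than three spikes. Divide the setting by capacitance and call it g*. Repeat in the same neuron under mediators, finding rheobase anew. An unchanged rheobase does not mean that the cell failed to respond.

A neuron that now fires repetitively with the conductance off has g* = 0 and belongs in the analysis. Its log fold change is undefined, so use Δ = g*(before) − g*(during). Compare Δ between genotypes while adjusting for baseline, especially as the deletion might alter the starting threshold. Allow for cells sharing an animal, and report any small cells separately.

For 80% power at the 5% level, you need about 16 × (SD/(fΔ))² cells per genotype, with f the fraction of the wild-type shift lost. Clustering within animals raises that number.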